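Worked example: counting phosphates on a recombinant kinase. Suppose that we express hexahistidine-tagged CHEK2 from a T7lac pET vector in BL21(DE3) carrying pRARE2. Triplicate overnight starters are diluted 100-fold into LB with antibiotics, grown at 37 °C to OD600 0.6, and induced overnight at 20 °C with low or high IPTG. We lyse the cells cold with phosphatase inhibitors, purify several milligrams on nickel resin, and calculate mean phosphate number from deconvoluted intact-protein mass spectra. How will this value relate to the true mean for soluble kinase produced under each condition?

CHEK2 autophosphorylates as it accumulates in E. coli, so each spectrum should show a ladder of species about 80 Da apart. The mean is the sum of each phosphate count multiplied by its fraction of the total signal.

Could kinase made by leaky expression at 37 °C blur the two conditions? It would have to form a substantial share of the harvest. The T7lac promoter is repressed before induction, the starter is diluted 100-fold, and the culture will grow several-fold beyond OD600 0.6. As a rough estimate, if uninduced cells held even 5% of the induced amount per cell and biomass then rose fivefold, early protein would make up only 1% of the total. Even a several-fold lower yield with low IPTG would leave it at a few percent, too little to shift the mean appreciably.

Cold lysis with phosphatase inhibitors preserves the phosphates, and nickel resin captures the protein through its tag, largely regardless of phosphorylation. On a protein of roughly 60 kDa, added phosphates also affect ionisation much less than they do on short peptides, so relative peak areas are reasonable measures of abundance.

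The calculated value should therefore be a good approximation to the true mean for soluble CHEK2 under each condition. A difference between low and high IPTG that clearly exceeds the variation among triplicates can be read as a real difference in phosphorylation.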